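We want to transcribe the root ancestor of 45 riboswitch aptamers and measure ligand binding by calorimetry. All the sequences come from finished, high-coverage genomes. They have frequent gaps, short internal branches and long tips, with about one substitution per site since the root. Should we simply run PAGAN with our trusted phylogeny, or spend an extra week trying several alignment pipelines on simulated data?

Gappy sequences make people worry about assembly errors, but your finished genomes largely dispose of that.

My concern is the assumption that accurate guidance must improve every part of a heuristic's answer. It can improve most parts at the expense of the one you need. In simulated protein families shaped like yours, the correct guide tree worsens PAGAN's near-root ancestors even as it helps the others. As the cause is unknown, I can only suspect the same for RNA. If it holds, you might measure weak binding in a misassembled aptamer and call it the ancestral state.

Spend the week. Simulate RNAs on your tree with plausible indel rates, then align them using PAGAN with and without the tree, PRANK with it, and MAFFT L-INS-i (`--localpair --maxiterate 1000`). For proteins, guidance helps PRANK everywhere, but MAFFT gives the better root. Reconstruct from each untrimmed alignment on the trusted phylogeny, and count extra, missing and mismatched bases against the true root only. If the problem carries over, guided PAGAN should score below unguided PAGAN. Use the two best pipelines on your real sequences, and treat the positions where they differ as unresolved.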